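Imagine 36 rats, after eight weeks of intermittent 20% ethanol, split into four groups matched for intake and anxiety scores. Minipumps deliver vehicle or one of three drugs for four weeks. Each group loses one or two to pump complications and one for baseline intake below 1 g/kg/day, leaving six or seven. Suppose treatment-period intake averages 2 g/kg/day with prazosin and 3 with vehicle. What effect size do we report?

The measurement starts as liquid leaving a bottle, which can be swallowed, dripped or evaporated. For a rat of roughly 500 g, a difference of 1 g/kg represents about 3 mL of 20% ethanol. Drips and evaporation are typically a fraction of that and should be similar between groups, so they largely cancel in the difference, although uncorrected losses would slightly shrink the percentage reduction. Swallowed ethanol is then absorbed and metabolised, but its fate does not alter the amount recorded as drunk. Conversion to g/kg introduces body weight, and prazosin rats would have to be 50% heavier for that alone to explain the result.

Individual intakes next enter a group mean, and here the excluded rats are left behind, which could undo the matching. Removing one low drinker from every group raises all the means similarly and uses a pretreatment measurement, so it should create little imbalance. Pump losses are less predictable. Assuming a between-rat standard deviation of roughly 1 g/kg/day, losing one or two of the remaining eight at random would produce a baseline gap between groups of around 0.2 to 0.3 g/kg/day, in either direction. Explaining the whole result would take a gap of at least 1 g/kg/day, requiring unusually heavy drinkers to be lost from prazosin and unusually light ones from vehicle. Similar losses across groups, for pump complications, give little reason to expect that. The retained rats' baselines can confirm this and serve as a covariate.

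The effect to report is therefore 1 g/kg/day less ethanol with prazosin than with vehicle, a reduction of about 33%, among rats with baseline intake of at least 1 g/kg/day that completed treatment. Group sizes and exclusions should accompany it, along with a confidence interval calculated from each rat's treatment-period mean. A standardised effect size cannot be obtained from the two means alone.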